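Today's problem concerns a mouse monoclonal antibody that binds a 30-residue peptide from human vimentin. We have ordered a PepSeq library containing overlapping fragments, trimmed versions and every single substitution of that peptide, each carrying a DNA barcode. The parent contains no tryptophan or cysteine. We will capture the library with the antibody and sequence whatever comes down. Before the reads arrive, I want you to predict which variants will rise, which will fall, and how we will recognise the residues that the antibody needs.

Many of you will predict that nothing happens in the flanks. Some will add that a lone cysteine should join two peptides and improve capture through avidity. You should predict a loss instead. In this assay, an introduced cysteine tends to lower enrichment wherever it sits, even far from the epitope. Other flanking changes can move the score a long way up or down, with no consistent trend by amino acid.

So how do we find the contacts? First, locate the epitope with the overlapping fragments. Narrow it by trimming each end, padding the opposite end with alanine, glycine, serine and threonine to hold length constant.

Second, run all 19 substitutions per position in triplicate, with wild type and plenty of nonbinders.

Third, convert counts to reads per million, bin peptides by their abundance in buffer-only controls, and subtract each peptide's control mean. Then calculate Z = (value − bin mean) / bin standard deviation, taking both statistics from the bin's 95% highest-density interval.

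Fourth, and spend your time here, group flanking variants by the amino acid introduced and compare them with the wild-type range. The median ratio of cysteine-variant Z to wild-type Z estimates your cysteine penalty. The scatter among the rest shows what context can do without touching a contact.

Fifth, call a position critical only if most replacements abolish binding. For a strongly enriched parent, a working rule is mean Z below 5 for at least 12 of the 19. Cysteine alone never counts.

Finally, check that those positions lie inside the trimmed epitope. Z measures enrichment, so confirm important affinity claims by something like surface plasmon resonance.

The cysteine expectation rests on very few antibodies, which is why you measure it yourself. Disulfide formation is a plausible but untested cause. Do not assume it carries over to reducing conditions, cysteine-containing parents, folded proteins or other platforms, and remember that peptides generally miss conformational epitopes.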